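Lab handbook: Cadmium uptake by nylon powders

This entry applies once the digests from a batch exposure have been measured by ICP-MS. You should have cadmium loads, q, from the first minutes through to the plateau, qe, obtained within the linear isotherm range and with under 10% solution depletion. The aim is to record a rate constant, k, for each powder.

1. Remove (0,0), even for clean powder. Uptake often surges while internal diffusion layers form, and forcing one exponential through zero can inflate k up to tenfold despite looking satisfactory.
2. Fit q = qe − (qe − q0)exp(−kt), leaving q0 free to absorb the surge.
3. Starting from those estimates, numerically fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], with q(0) = 0 and positive parameters. This describes the surge's initial rate, r0, and relaxation time, τ.
4. Record this k if early misfit reproducibly disappears. If the fits are indistinguishable, record their range, because the data support both.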